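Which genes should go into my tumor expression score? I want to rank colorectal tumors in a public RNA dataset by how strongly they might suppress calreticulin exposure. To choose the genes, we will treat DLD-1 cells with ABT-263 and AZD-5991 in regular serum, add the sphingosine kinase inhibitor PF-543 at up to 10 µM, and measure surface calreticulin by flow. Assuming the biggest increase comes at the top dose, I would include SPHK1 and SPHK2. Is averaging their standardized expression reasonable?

**Best answer:** A curve like that comes from a compound whose targets change with concentration. PF-543 shuts down SphK1 at nanomolar levels and also inhibits SphK2 at micromolar ones. In DLD-1 with regular serum, the calreticulin boost does continue to build over micromolar doses, but that doesn't establish that both enzymes must be hit.

With your cells and drugs in delipidated (lipid-free or nearly so) serum, a mere 100 nM yields a boost of around 40%, probably from SphK1 alone. Averaging in SPHK2 could therefore reshuffle your tumors according to a gene you have no good evidence for. Settle the gene list first.

1. Let the cells attach for 24 hours in complete medium. Rinse, then feed with 5% regular or 5% delipidated fetal bovine serum from one lot. You need both because it isn't clear that 100 nM depends on lipid removal.
2. Find stimulus doses giving roughly the same submaximal staining in each. Try 0.25 µM ABT-263 plus 0.125 µM AZD-5991 in the delipidated medium.
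3. Cross stimulus and no stimulus with vehicle, 100 nM PF-543 and 5 µM PF-543, your nonselective positive control. Leave for 20–24 hours.
4. Run the flow assay and compute (stimulus + inhibitor) / (stimulus alone) separately for each serum.
5. Carry on in regular serum if the 100 nM ratio is reproducibly above 1 there, or in delipidated serum if only that works. If neither does, look at the positive control and verify SphK1 inhibition before blaming SphK2 or something off target.
6. Knock down each gene, with and without inhibitor. You are looking for a knockdown that raises induced calreticulin and leaves PF-543 little extra effect.

Treat the eventual tumor ranking as exploratory, since it extrapolates from one cultured line. Build it from whichever gene passes step 6, and include SPHK2 only if its own knockdown gives you a reason.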